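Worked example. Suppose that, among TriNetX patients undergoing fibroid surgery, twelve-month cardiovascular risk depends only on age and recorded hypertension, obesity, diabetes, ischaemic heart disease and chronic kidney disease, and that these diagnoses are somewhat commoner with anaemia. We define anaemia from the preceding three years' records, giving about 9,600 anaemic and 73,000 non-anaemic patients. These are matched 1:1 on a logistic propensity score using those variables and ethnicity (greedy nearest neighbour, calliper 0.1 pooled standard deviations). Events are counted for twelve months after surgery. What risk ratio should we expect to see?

A patient labelled anaemic may have had a low haemoglobin two years earlier, taken iron while awaiting surgery, and stopped bleeding heavily afterwards. She could therefore spend most of follow-up with normal blood counts, while a control becomes anaemic through operative blood loss. Such switching would dilute a real effect of anaemia. Here, however, risk depends only on age and the recorded diagnoses, so there is no effect to dilute.

What she does carry into surgery is a somewhat greater burden of those diagnoses, which would raise the crude ratio if ages were similar. That excess could survive matching if comparable controls were scarce or the score balanced the variables poorly. With about 7.6 candidates per anaemic patient, modest initial differences and a tight calliper, nearly everyone should find a close match, leaving little imbalance. Every determinant of risk is in the model, and adding ethnicity does no harm.

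The expected risk ratio is therefore about 1.0. As a rough illustration, a 1% event rate would give 96 events per arm and a 95% interval of about 0.75 to 1.33 around an estimate of one.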